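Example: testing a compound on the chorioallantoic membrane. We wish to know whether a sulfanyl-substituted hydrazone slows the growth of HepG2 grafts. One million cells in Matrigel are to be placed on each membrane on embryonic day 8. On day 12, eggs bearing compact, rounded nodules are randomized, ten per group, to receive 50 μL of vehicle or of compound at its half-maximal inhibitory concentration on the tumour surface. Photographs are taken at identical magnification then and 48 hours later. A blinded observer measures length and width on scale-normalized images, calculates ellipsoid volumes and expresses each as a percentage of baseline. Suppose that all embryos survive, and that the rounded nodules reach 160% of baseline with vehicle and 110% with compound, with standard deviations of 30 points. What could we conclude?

The first consideration is whether overhead photographs track volume. An ellipsoid calculated from length and width assumes a depth, so a graft that flattens or sinks can appear to change size without doing so. Here, treated nodules would need to be about 45% deeper relative to their width than controls to erase the difference. That is unlikely when both groups begin compact and remain rounded.

A nodule also contains Matrigel, fluid and host tissue. Four days of establishment, randomization and comparison with each egg's own baseline should largely balance the matrix contribution, while the vehicle group accounts for wetting the surface. Nothing given suggests a fluid shift large enough to explain the result.

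The difference is 50 percentage points, with a standard error of about 13. This gives a 95% confidence interval of roughly 22 to 78 points and a p value near 0.002.

The supported conclusion is that topical compound slowed the growth of HepG2 grafts over 48 hours, from an average gain of 60% to about 10%, without killing embryos at this dose. Whether that reflects reduced proliferation, increased cell death or an effect on blood supply would require histology.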